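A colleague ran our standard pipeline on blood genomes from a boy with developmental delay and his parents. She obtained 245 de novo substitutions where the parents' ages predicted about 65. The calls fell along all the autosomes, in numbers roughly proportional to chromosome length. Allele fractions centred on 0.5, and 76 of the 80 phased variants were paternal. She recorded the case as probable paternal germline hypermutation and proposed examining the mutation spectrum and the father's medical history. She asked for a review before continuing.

Her interpretation is sound, and she should continue. A high count can mislead when a parent's blood has been taken over by cells lacking part of a chromosome, because the variants transmitted on that segment go unseen in the parent. Such calls are confined to the lost segment, however. Hers are distributed over every autosome according to length, which a regional loss cannot produce. There is no reason to mask anything or request another parental tissue on that account.

The remaining evidence can be read in the ordinary way. Fathers normally contribute about 77% of new mutations, and 76 of 80 is 95%, a significant excess by a binomial test. Mutations arising after fertilisation, including those in a clone in the boy's own blood, would tend to divide evenly between the parental haplotypes and add allele fractions below 0.4.

She should now fit mutational signatures, ask whether the father received chemotherapy before conception, and search his genome for biallelic defects in DNA repair genes.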